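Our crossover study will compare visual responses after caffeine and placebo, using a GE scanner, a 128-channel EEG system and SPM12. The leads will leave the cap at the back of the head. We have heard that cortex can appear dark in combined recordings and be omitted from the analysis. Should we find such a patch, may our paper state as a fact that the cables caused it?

**Attribution.** We will describe cables as one possible cause. The cap or uneven coil sensitivity could also be responsible, and a patch lying near the leads would not settle the matter. The problem is known over left parietal cortex with a Philips Intera 3T, 32-channel BrainAmp and SPM8, which gives us reason to check the whole brain on our equipment.

**Coverage.** Cortex that SPM discards is untested and looks inactive, and a single participant can remove it for the group. Before viewing drug effects, we will overlay all masks on anatomy, calculate regional coverage and compare holes with the mean functional images.

**Recovery.** Where usable cortex is excluded, we will multiply each participant's normalised, smoothed volumes by G / M, where M is their mean image and G is the average of those means, guarding against near-zero denominators. We will refit and recheck. This approach is workable, without being established as superior to mask adjustment. Shared darkening will persist, so for remaining holes we will try a lower intensity threshold and explicit brain mask, which may admit noise.

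**Reporting.** We will mark regions lacking usable signal as not assessable, and report any darkening with its cause left open.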